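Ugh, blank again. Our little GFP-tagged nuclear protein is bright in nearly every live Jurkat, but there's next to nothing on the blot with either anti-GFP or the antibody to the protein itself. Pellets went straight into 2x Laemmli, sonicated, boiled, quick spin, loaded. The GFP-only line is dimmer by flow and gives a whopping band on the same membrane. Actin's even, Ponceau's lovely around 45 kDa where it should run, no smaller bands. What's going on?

My best bet is that the fusion never enters the resolving gel. Some nuclear proteins form assemblies that resist SDS or aggregate on boiling, then get lost in the spin or stick in the well. Your GFP control shows that detection works, but actin and Ponceau only vouch for proteins that dissolve and transfer normally.

Lyse a fresh pellet at about a million cells per 50 µL in buffer with 0.5% Triton, 2 mM MgCl2, EDTA-free protease inhibitors and Benzonase (250 U/mL) for 30 minutes on ice. Split it three ways: Laemmli boiled, Laemmli at room temperature, and a final 7 to 8 M urea, 2% SDS and 50 mM DTT for 30 minutes at room temperature. Load equal cell equivalents without spinning, and transfer with the stacking gel attached. Image the gel for GFP first, since it usually stays fluorescent in unheated Laemmli.

On the same gel, run two equal pellets prepared your usual way, with and without 300 mM NaCl in the Laemmli (avoid KCl, which precipitates SDS). Salt can recover protein that even 4% SDS misses, possibly by loosening ionic interactions, though it may not work for yours.

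If skipping the boil or adding salt restores the band, that's your fix. If only urea works, or there is signal in the wells, use urea routinely. Should they all fail, dot blot the unspun lysate and the urea-treated pellet from your usual prep alongside parental cells, which detects the protein without it having to enter a gel.

The next possibility is poor transfer, especially if the protein is very basic. A fluorescent band in the gel with nothing on the blot points here. Add 0.02 to 0.05% SDS to the transfer buffer and reduce methanol to 10%, or use CAPS at pH 11. A membrane on each side of the gel will catch anything moving backwards.

Less likely, you're losing it during harvest, though degradation usually leaves a GFP fragment near 27 kDa. Check that the washed cells still glow, then look again after the Triton and nuclease step. Bright specks that spin down are a good sign that your protein is in the insoluble fraction.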